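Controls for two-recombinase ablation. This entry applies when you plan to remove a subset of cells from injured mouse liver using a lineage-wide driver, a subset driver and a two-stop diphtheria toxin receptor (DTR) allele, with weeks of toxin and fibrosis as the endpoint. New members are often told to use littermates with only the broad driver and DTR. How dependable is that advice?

Alb-DreERT2; DTR mice develop very mild zone 1 and 2 fibrosis after four weeks of CCl4, tamoxifen and toxin, even without p16-CreERT2. Controls lacking Dre make this look like an ablation effect.

1. Pilot broad-driver DTR mice on your full schedule, with toxin or vehicle, beside toxin-treated mice lacking that driver, since your background could differ.
2. Score Sirius red blind by zone to locate extra collagen.
3. If it appears, or only one control fits, choose broad-driver DTR littermates. Their advantage rests on reasoning: shared background should cancel. Give them both tamoxifen and toxin, exactly as for ablation.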